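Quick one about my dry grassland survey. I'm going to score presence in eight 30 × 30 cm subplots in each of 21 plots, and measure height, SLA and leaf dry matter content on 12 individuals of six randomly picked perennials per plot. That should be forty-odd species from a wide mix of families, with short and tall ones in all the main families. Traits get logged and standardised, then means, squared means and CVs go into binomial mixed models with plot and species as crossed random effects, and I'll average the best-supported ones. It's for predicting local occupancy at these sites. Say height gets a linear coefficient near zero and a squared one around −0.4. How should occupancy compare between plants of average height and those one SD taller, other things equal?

Your model belongs to a family built for grouped yes-or-no observations, and it assumes that species effects are independent once the traits are accounted for. Related plants can violate that. To manufacture a hump, though, ancestry would need to line up with height, for example if the middling species were mostly abundant grasses and the extremes belonged to sparse families. You have a wide mix, with short and tall species in all the main families, so that is unlikely. Some residual relatedness might make the intervals a little narrow, but it should matter little for prediction at these same sites.

The binomial part also treats the eight subplots as independent trials, whereas perennials often grow in clumps. Your plot and species effects will not absorb all of that, and a species-by-plot random effect would handle any remaining overdispersion. Again, the likely consequence is somewhat overstated precision, with little reason to expect the curve to reverse.

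Taking the squared term as the square of standardised log height, as you describe, moving from 0 to 1 changes the log odds by about 0 × 1 − 0.4 × 1² = −0.4. The near-zero linear coefficient simply puts the peak near the average.

So plants one SD taller in log height should have lower occupancy, with about two-thirds the odds of occurring in a subplot, holding other traits and the random effects constant. If average-height plants occupy 50% of subplots, the taller ones should occupy about 40%, or 3.2 of eight instead of four. From a baseline of 20%, they would fall to about 14%. Plants one SD shorter should show about the same reduction.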